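The brain-scan denoiser ICA-AROMA begins from a random seed. Change the seed and it removes different components from identical data, sometimes reversing which cleaning pipeline looks best. Resampling participants from one run misses this entirely. In general, a ranking's stability says nothing about choices that were held constant.

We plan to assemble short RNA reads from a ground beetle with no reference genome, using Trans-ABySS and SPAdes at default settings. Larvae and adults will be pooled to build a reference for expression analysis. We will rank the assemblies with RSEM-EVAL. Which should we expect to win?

The constant here is the judge, and a judge's preferences pass unnoticed into its ranking. Assemblers correspond to pipelines and the score to the seed, except that scores lean systematically, so rerunning won't help. Experience, rather than the analogy, suggests that Trans-ABySS will win, and we might wrongly call it better all round.

RSEM-EVAL tends to track completeness, and its size penalty lets heavy duplication and misassembly through. TransRate, which values correctness but tolerates fragmentation, may well prefer SPAdes. Not every lab sees such a reversal, so check by running both with the same reads and a 200-base contig minimum. Measure full-length recovery from proteins covered by single contigs, and redundancy from duplicated BUSCO marker genes. Reject a clearly fragmented or incomplete assembly, and if completeness is similar, take the leaner one.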